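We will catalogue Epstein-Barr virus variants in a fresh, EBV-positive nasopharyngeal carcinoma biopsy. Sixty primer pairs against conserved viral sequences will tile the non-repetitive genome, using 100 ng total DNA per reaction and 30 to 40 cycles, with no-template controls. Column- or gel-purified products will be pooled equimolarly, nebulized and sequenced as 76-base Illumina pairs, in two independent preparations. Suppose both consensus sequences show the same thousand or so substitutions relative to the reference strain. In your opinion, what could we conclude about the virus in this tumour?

PCR enriches the virus before sequencing. Could the mostly human input still swamp the library? Each reaction turns 100 ng of template into roughly a microgram of product, and purification and two-primer specificity favour the intended amplicon. Residual human reads simply align elsewhere, leaving ample depth for a genome of about 170 kb.

Agreement between independent preparations makes random polymerase and sequencing errors unlikely. The tumour therefore carries a dominant EBV strain differing from the reference at roughly 0.6 to 0.7% of the positions covered, a plausible distance between natural isolates. You can catalogue its coding changes and compare it with other strains, although one biopsy cannot establish that any variant promotes cancer.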